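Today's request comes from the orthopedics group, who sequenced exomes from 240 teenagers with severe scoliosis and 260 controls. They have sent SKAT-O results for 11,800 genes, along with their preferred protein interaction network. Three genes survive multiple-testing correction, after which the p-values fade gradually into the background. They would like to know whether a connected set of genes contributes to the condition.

Three hits above a shallow tail, from only 500 people, suggests an underpowered test whose ranking is still informative. Other causal genes may sit just below the line. HotNet2 can pick out the connected ones, provided I heat them myself, since little warmth reaches cold neighbors.

I'll convert all 11,800 p-values to Benjamini–Hochberg FDR values and accept network genes under 0.5. I doubt 20 will make it. Failing that, I'll simply take the first 20 network genes in p-value order. The chosen genes receive −log p, and the others receive nothing.

Heating just three would waste the tail and might stop the program. Heating 100 could return more noise than signal, and I can't rely on a local FDR kink to land anywhere sensible.

My reply will show all four δ thresholds, each recurring gene's own evidence, and any strong hit left unconnected. Twenty is only a simulation-based working minimum, so I'll also compare our subnetworks with complete reruns, selection included, on randomized case labels.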